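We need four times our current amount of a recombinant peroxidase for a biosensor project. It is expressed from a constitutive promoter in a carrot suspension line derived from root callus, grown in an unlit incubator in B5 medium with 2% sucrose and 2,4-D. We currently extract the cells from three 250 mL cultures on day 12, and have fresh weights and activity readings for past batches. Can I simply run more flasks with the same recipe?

Yes, keep the recipe and increase the number of flasks. I would question the sugar if you were growing Physcomitrella in the light with an actin5 construct, where 1% glucose or sucrose can sacrifice most of the protein over a few weeks. Your dark-grown carrot cells do not photosynthesise and depend on sucrose to grow, so that reasoning does not carry over.

Expand the stock until you can inoculate twelve 250 mL cultures at your normal density, plus two spares. Retain the 2% sucrose and your established 2,4-D dose. Use the same flask size, fill volume and shaking speed so that aeration stays comparable, and check that the fuller incubator holds its temperature.

Harvest on day 12 as before. Weigh the cells and assay extracts from at least three flasks separately, then multiply activity per gram by harvested fresh weight to obtain units per flask. If those values fall within the range of your earlier batches, pool the material and purify it. Twelve cultures should supply roughly four times your present amount.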